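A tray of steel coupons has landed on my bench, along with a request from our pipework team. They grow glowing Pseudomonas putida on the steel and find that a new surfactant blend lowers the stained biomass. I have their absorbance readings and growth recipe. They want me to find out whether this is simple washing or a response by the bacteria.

I can't assume preservative-strength azide stops these films, and active cells could mimic simple washing. Salmonella can take roughly 6% (w/v) for two hours, though that may not transfer to my species or steel. I'll span 0.5–10% sodium azide, measure the glow every 15 minutes, and pick the minimum that keeps it at background with biomass intact. Pretreated coupons then get blend or vehicle, with azide continued or withdrawn. Removal that returns only on withdrawal implicates metabolism. Azide is deadly, so I'll weigh it under the hood and rinse it away before using acid.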